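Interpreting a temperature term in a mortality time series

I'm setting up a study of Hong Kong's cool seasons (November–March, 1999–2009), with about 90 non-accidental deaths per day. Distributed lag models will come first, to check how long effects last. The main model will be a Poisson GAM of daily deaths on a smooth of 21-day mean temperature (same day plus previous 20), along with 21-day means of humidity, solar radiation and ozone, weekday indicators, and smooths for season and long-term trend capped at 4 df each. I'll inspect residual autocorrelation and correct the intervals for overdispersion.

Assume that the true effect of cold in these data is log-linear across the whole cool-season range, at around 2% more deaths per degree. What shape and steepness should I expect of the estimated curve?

The signal begins as a cold day, becomes deaths over the following days and weeks, and is recovered through a 21-day mean. Deaths occurring after that window are left behind, and equal weighting blurs an effect concentrated at shorter lags. However, three weeks should capture most of the effect, and the distributed lag models will check this. Averaging a log-linear relationship creates no threshold or bend.

Next, the seasonal smooth and weather covariates could claim some of the signal. With only 4 df, season cannot follow individual cold spells or differences between winters. Enough independent variation should remain, so this mainly costs precision. Conversely, influenza peaks missed by the smooths could be credited to cold, but they would need to track unusually cold weeks consistently across the decade to dominate. A modest shift is more plausible.

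Finally, roughly 150,000 deaths inform the curve, giving a rough 95% uncertainty of half a percentage point per degree.

The estimate should be approximately straight on the log scale, with mortality rising about 2% per degree of cooling in the 21-day mean, or about 22% over ten degrees. Small bends at the sparsely populated extremes, where the intervals widen, would not establish a threshold.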